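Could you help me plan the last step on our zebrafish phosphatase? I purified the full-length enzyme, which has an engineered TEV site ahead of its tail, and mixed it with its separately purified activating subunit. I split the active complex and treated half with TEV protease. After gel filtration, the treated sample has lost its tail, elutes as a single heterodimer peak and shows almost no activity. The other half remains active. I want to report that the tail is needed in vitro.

A rushed deletion result can label a dispensable tail essential. That happens when a truncated enzyme is made without the partner that protects it from aggregation, and it calls for co-expressing the truncation. Your enzyme, however, lost its tail inside an already active complex, so your reading is sound and co-expression is unnecessary.

Go ahead with replicate initial rates for cut and uncut samples at equal enzyme and saturating subunit. Confirm that TEV leaves enzyme without the site active. Then report the ratio as the tail's contribution under your assay conditions.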